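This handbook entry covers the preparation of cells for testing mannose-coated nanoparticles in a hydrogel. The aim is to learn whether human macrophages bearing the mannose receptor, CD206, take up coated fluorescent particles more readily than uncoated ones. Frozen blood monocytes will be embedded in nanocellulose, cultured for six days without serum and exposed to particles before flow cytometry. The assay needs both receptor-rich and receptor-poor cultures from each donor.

1. Choose gels by surface group. Phosphorylated nanocellulose makes about four in five cells CD206-positive without cytokines, comparable to M-CSF plus IL-4 on plastic. Simply withholding cytokines from this gel will therefore not give a receptor-poor control. Use it for the receptor-rich culture, and use unmodified gel, at about one in five, for the other. Carboxylated and sulfated gels appear to be weaker inducers.

2. Start with autoclaved 0.5% (w/v) birch gel, with about 0.84 mmol/g phosphate and a storage modulus of 0.1–0.2 kPa for the phosphorylated grade. These values work, though others might serve equally well.

3. Mix one part 10× PBS with 19 parts gel, then one part concentrated CD14-selected cells with 20 parts gel, to reach 2 million cells per mL. Small additions limit dilution.

4. Plate 40–50 µL per well in a 96-well plate. Bring to 200 µL with serum-free MammoCult containing 4 µg/mL heparin, and add 100 µL on day three. Keep to this medium, because induction with serum or without heparin cannot be taken for granted.

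5. For about three donors, seed 100,000 cells per well on plastic, untreated or with 50 ng/mL M-CSF from the start and 20 ng/mL IL-4 on day three. These wells provide the low and high references for each new gel preparation.

6. On day six, remove the medium from particle-free gels and digest each with 100 µL of 5 mg/mL cellulase for one hour at 37 °C. Measure live yield and CD206 within each donor, since signal strength differs widely between people.

7. In sister wells, compare coated and uncoated particles within each gel, with and without a receptor competitor such as mannan. Staining does not prove receptor-mediated uptake, and particles may move differently through different gels.

8. Accept the phosphorylated lot if it yields enough live cells, clearly exceeds untreated plastic and approaches the cytokine control, and report its cells as M2-like. If it falls short, try another lot or use M-CSF plus IL-4.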